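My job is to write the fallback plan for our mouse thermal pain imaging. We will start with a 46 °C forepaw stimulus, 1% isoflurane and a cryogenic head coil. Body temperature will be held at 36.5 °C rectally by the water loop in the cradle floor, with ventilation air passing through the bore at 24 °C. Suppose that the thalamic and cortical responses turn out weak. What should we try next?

A hotter thermode is tempting, but first I should ask what else is heating the animal. Its support warms it from one side while air cools all the others. When heat leaves by a wide route and enters by a narrow one, the entry has to be hot to keep up. Holding the middle steady puts no limit on how hot.

The entry here is skin, with its own nociceptors. The belly could be receiving about as strong a stimulus as the paw, over a larger area and for the whole session. Noxious input at one site can inhibit responses at another, so we might blame a weak stimulus when the trouble is a competing one. Nobody should count on that explanation, since the cradle's effect on fMRI responses is untested.

What is known is that conventional floor heating can produce 44–47 °C under a mouse with a normal core and a back near 35 °C. My first fallback, which is better done at the outset, is to slide magnet-calibrated fiber-optic probes under the animal, directly over the pipes and at mid-trunk. If either settles above about 39 °C, we'll suspend the mouse on a grid in a chamber with separately heated floor and shell, holding the air near 36 °C. Then we'll repeat the original stimulus before raising it.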